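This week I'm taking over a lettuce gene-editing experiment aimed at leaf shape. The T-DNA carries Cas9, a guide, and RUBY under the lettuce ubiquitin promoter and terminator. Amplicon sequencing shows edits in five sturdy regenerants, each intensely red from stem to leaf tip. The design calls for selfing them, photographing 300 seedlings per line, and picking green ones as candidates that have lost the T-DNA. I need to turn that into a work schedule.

RUBY is only a label here, but it is still the strong cassette, and the parents are still uniformly red. That puts likely selfed yield at 0–50 seeds apiece. Such plants seem to fail as males while looking sturdy and shedding yellow pollen. With one insertion, just a quarter of that handful would lack the T-DNA, and I could lose an edit altogether.

So the schedule starts with repeated sowings of the untransformed cultivar. The edited plants will be the mothers. I'll brush wild-type pollen onto their stigmas from the earliest flowers onward, mark those heads, and pick them around two weeks afterward. The remaining heads can self, which also checks a yield estimate that rests on little evidence.

Crossing should give tens of seeds, half without T-DNA for a single locus. Inherited edits will be heterozygous in those plants, so I'm adding a selfing generation. I'll genotype the green candidates for both edit and T-DNA, because silencing can hide a carrier.

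For future vectors, I'll request the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator on RUBY.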